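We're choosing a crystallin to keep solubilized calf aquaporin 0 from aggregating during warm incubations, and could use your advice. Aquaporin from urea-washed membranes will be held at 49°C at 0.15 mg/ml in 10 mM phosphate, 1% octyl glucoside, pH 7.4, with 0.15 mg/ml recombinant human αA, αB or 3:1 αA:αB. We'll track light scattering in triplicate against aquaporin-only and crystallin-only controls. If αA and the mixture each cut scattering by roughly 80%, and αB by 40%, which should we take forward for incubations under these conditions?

The first thing I'd check is whether the detergent could run short. Your 1% octyl glucoside is about 34 mM, against a critical micelle concentration of roughly 20 to 25 mM, leaving around 10 mM in micelles. Aquaporin at 0.15 mg/ml is about 5 µM in subunits, or 1.3 µM in tetramers. Even at several hundred detergent molecules per tetramer, it needs only about 0.5 mM. The crystallin, at roughly 7.5 µM in subunits, would have to bind over a thousand detergent molecules per subunit to exhaust the remainder, which is implausible.

The detergent could still loosen crystallin oligomers or occupy their hydrophobic sites, and both it and the heat may affect αA and αB differently. That might contribute to the ranking, and would matter if you were extrapolating to the lens. But you are choosing for the same detergent and temperature in which you are testing, so any such effect is part of the performance you want to measure.

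Scattering from the crystallin itself could also penalise αB, which is generally the less heat-stable of the two. To explain the gap between 60% and 20% residual scattering, it would have to contribute about 40% of the aquaporin-only signal, which would be obvious in your crystallin-only control. If it instead precipitates only together with aquaporin, that is a real disadvantage for your purpose.

I'd take αA forward at 0.15 mg/ml, roughly 1.4 subunits per aquaporin subunit, for incubations as long as those you tested. It matches the mixture, leaves about a third as much scattering as αB, and requires only one protein preparation. The 3:1 mixture is an equally effective alternative if you already have it. The result supports suppression of aggregation, although the protected aquaporin may be bound to crystallin and need not remain natively folded.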